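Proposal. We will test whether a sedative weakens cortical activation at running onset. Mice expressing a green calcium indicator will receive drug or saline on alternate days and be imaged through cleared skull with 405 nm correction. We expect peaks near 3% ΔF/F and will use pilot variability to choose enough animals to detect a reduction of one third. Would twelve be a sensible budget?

Review. The calculation assumes that an optical reading from whole tissue belongs to one molecule. When other material affects the same wavelengths, replication only makes a biased estimate more precise. Bacterial spores almost lacking dipicolinic acid can repeatedly give normal ultraviolet readings for it, because something unidentified absorbs there too.

Your second absorber is blood. It may inflate the peak, and a drug acting on vessels could appear to act on neurons.

Through cleared skull, running onset can produce a fast rise and slow decline in mice carrying only calcium-insensitive GFP, and 405 nm correction may leave both. Before fixing numbers, add GFP-only mice with matched expression and preparation to the pilot, under both drug and saline. Process them identically and compare at similar speeds. Size the study on the approximate indicator-minus-GFP difference, bootstrapping mice and then onsets. Glass windows would largely remove the fast artifact, but budget for controls regardless, because the slow one persists.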